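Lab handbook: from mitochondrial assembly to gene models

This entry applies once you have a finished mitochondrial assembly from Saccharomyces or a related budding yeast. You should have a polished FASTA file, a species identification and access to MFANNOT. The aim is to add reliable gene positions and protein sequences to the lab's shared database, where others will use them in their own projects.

1. Obtain positions with `-g 4`. Choosing the yeast code, table 3, makes MFANNOT accept AUA starts and pushes many 5′ ends too far upstream.
2. Splice the exons at those positions, so that the boundaries are fixed before translation.
3. Translate with the organism's real code, which is table 3 for Saccharomyces. Keeping MFANNOT's table 4 proteins would give that genus incorrect residues at CUN and AUA.
4. Verify AUG starts against curated homologs, because a false extension stays in frame and triggers no internal stop warning.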